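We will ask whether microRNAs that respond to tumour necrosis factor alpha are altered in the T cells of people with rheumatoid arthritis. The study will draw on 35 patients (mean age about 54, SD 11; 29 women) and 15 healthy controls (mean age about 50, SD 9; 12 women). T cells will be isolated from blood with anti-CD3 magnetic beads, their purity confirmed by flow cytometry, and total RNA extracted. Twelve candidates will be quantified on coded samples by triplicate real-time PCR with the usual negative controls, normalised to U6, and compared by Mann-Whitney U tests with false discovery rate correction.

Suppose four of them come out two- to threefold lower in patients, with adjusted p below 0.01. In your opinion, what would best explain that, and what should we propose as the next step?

Looking at who was recruited, I ask whether age or sex could produce this. The groups are 83% and 80% female, which is practically identical, and differ by four years with broadly overlapping ages. For that gap to explain a twofold drop, expression would need to fall more than fivefold per decade, which is implausible.

Then I consider what the handling does besides isolating cells. Anti-CD3 beads engage the T-cell receptor complex and can start signalling, perhaps differently in patients. But a brief, cold isolation followed by lysis leaves little opportunity to lose half of a mature microRNA pool that usually turns over in many hours to days. Anticoagulant, washes and extraction reagents can affect recovery or amplification, but both groups share them, and flow cytometry covers unwanted cells.

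U6 is also assumed to be inert. It would have to be two- to threefold higher in patients to explain the result, and that should drag all twelve candidates down. If the other eight are broadly unchanged, I can set that aside.

My best explanation is a real reduction in these four microRNAs in patients' T cells, consistent with chronic inflammatory signalling, although the comparison cannot separate TNF exposure from medication or altered subset proportions. I would propose confirmation in independent, untreated patients, using sorted subsets and relating levels to disease activity, with resampling after TNF blockade. Mimics and inhibitors in primary T cells could then test whether the confirmed changes affect cytokine production or survival.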